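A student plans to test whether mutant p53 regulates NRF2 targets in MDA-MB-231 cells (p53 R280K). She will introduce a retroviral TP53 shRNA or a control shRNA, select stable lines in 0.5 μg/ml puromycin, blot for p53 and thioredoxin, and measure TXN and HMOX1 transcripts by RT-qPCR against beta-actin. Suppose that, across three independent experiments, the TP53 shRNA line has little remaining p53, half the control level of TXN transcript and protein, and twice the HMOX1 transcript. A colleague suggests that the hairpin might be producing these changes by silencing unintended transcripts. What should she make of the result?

If the conclusion that mutant p53 controls these genes proved wrong despite clean controls, the likeliest culprit would be the hairpin sequence. The control shRNA accounts for infection, selection and hairpin expression, and the blot confirms p53 loss, but neither reveals what else the TP53 hairpin represses. Its seed can act like a microRNA, and that activity would recur in all three experiments. Agreement between TXN transcript and protein shows that the decrease is real without identifying its cause.

Seed effects are common and can reach twofold, so the colleague's suggestion cannot be dismissed on size. To explain the whole result, however, they would have to lower TXN and raise HMOX1. Direct silencing cannot raise HMOX1, so this requires an indirect route, such as loss of its repressor BACH1 or oxidative stress following an unintended fall in thioredoxin. Such routes are possible, but any one hairpin substantially represses only a small fraction of transcripts. By comparison, the nearly complete removal of an abundant transcriptional cofactor is a large, demonstrated perturbation, and mutant p53 is known to interact with NRF2 and influence its targets selectively.

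A shift in beta-actin is a weaker explanation. It would move both normalised transcripts in the same direction, so it cannot create the fourfold change in their ratio.

The likeliest reading is therefore that mutant p53 supports TXN expression and restrains HMOX1, directly or indirectly, in these cells. With one hairpin, that attribution remains provisional. A second hairpin with a different seed, or rescue with shRNA-resistant R280K, would answer the colleague, and the expected outcome is that the second hairpin reproduces both changes and rescue reverses them. Showing that the regulation runs through NRF2 would additionally require testing whether it persists after NRF2 depletion.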